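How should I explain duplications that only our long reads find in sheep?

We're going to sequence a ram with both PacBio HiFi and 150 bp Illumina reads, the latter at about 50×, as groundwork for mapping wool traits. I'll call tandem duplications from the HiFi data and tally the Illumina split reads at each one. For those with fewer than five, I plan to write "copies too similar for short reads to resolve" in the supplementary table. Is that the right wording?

A split read arises only when the junction differs from the reference and the sequencer delivers a good read across it. Your tally cannot show which condition failed. In human Illumina data, most duplications lacking support have distinguishable junctions but too few correct reads across them. That hasn't been established for sheep, so test your ram.

Choose a few dozen isolated, unsupported duplications and some supported controls. Assemble each allele from its HiFi reads with 2 kb flanks, and confirm that at least three spanning reads match it with under 0.1% error.

Align every 150 bp window crossing a breakpoint to the reference, with and without the duplication, and record the fraction scoring better with it. Then map your Illumina reads to the allele with BWA-MEM and count those crossing a breakpoint with no mismatches or indels.

Keep your wording for fractions below 0.3. At 0.5 or above, plentiful clean reads point you to aligner and caller thresholds. If those distinctive junctions have far fewer clean reads than the controls, recheck the allele and look for noisy, absent or mismapped reads.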